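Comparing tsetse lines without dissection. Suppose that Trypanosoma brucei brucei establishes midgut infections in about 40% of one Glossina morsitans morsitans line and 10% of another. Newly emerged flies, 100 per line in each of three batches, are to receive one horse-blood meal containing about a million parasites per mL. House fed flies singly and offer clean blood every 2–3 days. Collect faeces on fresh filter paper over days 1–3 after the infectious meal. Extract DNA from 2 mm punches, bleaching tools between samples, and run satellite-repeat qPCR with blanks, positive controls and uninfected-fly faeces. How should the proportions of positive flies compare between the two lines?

The qPCR detects parasite DNA whether it comes from living or dead trypanosomes, so the result depends on what is passing through the gut when the faeces are collected. A newly emerged fly takes roughly 20 µL of blood, which here means roughly 20,000 parasites. Every fed fly in both lines receives about that dose. The difference between a fly that establishes an infection and one that clears it emerges at around days 3–6, when the parasites either die out or persist and multiply.

Days 1–3 are therefore when all the flies are digesting the infectious meal and excreting its remains. Could digestion destroy enough DNA for the resistant flies to test negative? That is unlikely. The satellite target is short and present in thousands of copies per parasite, so the meal contains on the order of a hundred million copies, and only a tiny fraction needs to reach the punch. Flies that are killing their parasites will shed this DNA too.

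The controls would not reveal the problem. Blanks and uninfected-fly faeces should be clean, because the signal is real trypanosome DNA, and three batches would simply reproduce it. Any negatives would probably reflect small meals, little defecation or a punch that missed the faecal spots.

To measure establishment, keep giving clean meals, move the flies to clean housing and collect on fresh paper from about days 10–14, taking several samples per fly. A group fed killed parasites would show when the meal's DNA has disappeared, and dissecting a subset once would show how well late faecal positivity tracks midgut infection.

As designed, expect a high and similar proportion of positive flies in both lines, probably well above 40%. The test will record exposure to the infectious meal and will not recover the 40% versus 10% difference.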